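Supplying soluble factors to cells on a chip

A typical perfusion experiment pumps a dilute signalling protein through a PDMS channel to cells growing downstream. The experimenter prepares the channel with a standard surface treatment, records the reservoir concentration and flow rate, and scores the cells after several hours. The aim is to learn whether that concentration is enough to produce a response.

A quick verdict of "no response" may blame the cells for protein that stayed on the walls. Even an MPC (phosphorylcholine) polymer coating is no guarantee, since PDMS coated from pure ethanol can adsorb about as much as untreated PDMS.

The deciding choice is the solvent. Apply Lipidure-CM5206 at 0.5 wt% in ethanol/chloroform mixed 1:9 by volume, or about 71 mg for 1 mL plus 9 mL. Chloroform swells the rubber, which probably traps polymer chains as it contracts. The resulting protection persists through ethanol washing and heat sterilisation.

Complete plasma bonding first. Working in a fume hood with glass and PTFE, fill and drain the channels, sparing any area where cells must attach. Use a spare chip to find a short exposure that causes no lasting distortion. Let the device regain its dimensions and stop losing mass, then sterilise it and flush with buffer.

Support for this treatment is narrow, resting on one polymer grade and labelled albumin. Before accepting a negative result, assay your own protein at the inlet and outlet at its working concentration.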